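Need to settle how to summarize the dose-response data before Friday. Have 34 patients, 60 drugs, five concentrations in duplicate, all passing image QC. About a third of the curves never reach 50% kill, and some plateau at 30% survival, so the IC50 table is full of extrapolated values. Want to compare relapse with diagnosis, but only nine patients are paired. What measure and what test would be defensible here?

I'll use the normalized area under the viability curve, with an exact Wilcoxon signed-rank test on the nine pairs. AUC captures both weak responses and plateaus without extrapolation.

For each sample and drug, I'll normalize to the plate's vehicle wells, average duplicates, integrate by trapezoids over log concentration and divide by the log range. Lower values mean greater sensitivity, and comparisons hold within a drug tested over the same range. Survival at the top dose will describe the plateaus, and unreached IC50s become "greater than the highest concentration."

For each drug, I'll show the paired points and report the Hodges-Lehmann shift with its confidence interval. The catch is that nine pairs give a minimum two-sided p of 0.0039, so no drug can survive Bonferroni correction across 60. Before looking at differences, I'll therefore name a few primary drugs or class averages, and treat the rest as exploratory with Benjamini-Hochberg correction. A nonsignificant result won't establish that sensitivity is unchanged.

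As a secondary analysis, I can include all 34 patients in a mixed model per drug, with disease stage fixed and patient random, although subtype may confound the unpaired samples. Before Friday, I'll also check whether AUC tracks vehicle survival or assay batch, since either could masquerade as a relapse effect.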